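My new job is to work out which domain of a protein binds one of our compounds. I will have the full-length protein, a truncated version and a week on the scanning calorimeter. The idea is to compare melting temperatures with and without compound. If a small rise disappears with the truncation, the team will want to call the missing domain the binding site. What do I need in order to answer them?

I need more than that pattern, since a detergent produces it in human Hsp70, at about 1–2°C. My protein may behave differently, and results differ across labs, so I'll melt both constructs with CHAPS at the compound's concentration and subtract their own vehicle values. If CHAPS matches, I'll keep the compound and call the site unresolved. If it does nothing or the reverse, the domain stays a candidate. Then I'll titrate both constructs, and name a site only with saturable binding that depends on the domain, or with a structure.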